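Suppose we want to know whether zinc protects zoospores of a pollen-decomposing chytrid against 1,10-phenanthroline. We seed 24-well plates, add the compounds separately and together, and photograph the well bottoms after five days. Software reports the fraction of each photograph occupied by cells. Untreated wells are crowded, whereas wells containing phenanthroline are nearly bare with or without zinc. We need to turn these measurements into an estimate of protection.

Replace the treatments with plain medium and measure again about four days later. The need for this follows from what produces area.

Before crowding matters, coverage is approximately A = B + S × G, where B is the footprint of the original spores, S is the surviving fraction, and G is the coverage that growth would add if all survived. If the chelator holds G near zero, A stays near B whatever S is. Zinc could therefore improve survival without changing the picture. Removing the chelator lets G rise, exposing differences in the ability to recover.

This reasoning gives the procedure.

1. Because either compound can affect growth, prepare solvent, zinc, chelator and combined wells in duplicate from at least three harvests. Supply 100 µM ZnCl₂ from the outset, reducing it if zinc alone is harmful.
2. Because protection is invisible when everything survives or everything dies, try 4, 20 and 100 µM phenanthroline.
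3. Photograph on day 5 to record growth under treatment.
4. Give every well 1 mL of plain medium in place of its old liquid. Confirm by imaging that spores remain, gently pelleting and returning unattached ones.
5. Photograph identically on day 9, or later for slow growers, and verify developing sporangia.
6. At each time, compute P = A(combined) − A(chelator only). Test P using a beta mixed model with metal, chelator, time and their interactions, plus random effects for wells within harvests. Adjust for multiple comparisons.

Positive P on day 5 indicates supported growth, while positive P only on day 9 indicates preserved recovery. Raise the chelator dose if both groups regrow equally, and lower it if neither does.

Support for the delayed effect is narrow, and it may be partial or absent in your species. Nor does P identify a target, since zinc may just bind the chelator.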